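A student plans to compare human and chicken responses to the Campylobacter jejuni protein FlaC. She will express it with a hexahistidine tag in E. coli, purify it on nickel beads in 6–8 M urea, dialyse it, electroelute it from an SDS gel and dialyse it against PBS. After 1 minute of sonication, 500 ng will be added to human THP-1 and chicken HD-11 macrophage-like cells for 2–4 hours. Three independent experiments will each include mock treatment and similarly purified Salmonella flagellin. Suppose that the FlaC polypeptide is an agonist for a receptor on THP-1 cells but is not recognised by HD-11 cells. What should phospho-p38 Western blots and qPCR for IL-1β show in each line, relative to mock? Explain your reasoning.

FlaC starts in a lysate rich in lipopolysaccharide (LPS), which could activate both lines and make HD-11 cells appear to recognise it. Nickel purification in urea removes much of this, although some follows the protein and dialysis removes little. The gel is the decisive step. SDS disperses LPS, and the short form made by usual E. coli expression strains runs near the dye front, well away from FlaC at roughly 27 kDa. Most therefore stays in the discarded gel. Reaching a stimulating level of roughly 0.1–1 ng/mL in a 1 mL culture would require 0.02–0.2% LPS by mass. That is plausible after nickel beads alone, but much less likely after band excision. A protease-digested sample could confirm this, whereas Salmonella flagellin, itself an agonist, cannot.

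The protein leaves the gel coated in SDS. Dialysis removes most of the detergent, and dilution into medium should make the remainder harmless. Some FlaC may aggregate or stick to the tubing, but sonication redisperses it, and partial loss would weaken the response without changing which line responds.

In responsive cells, receptor binding leads to p38 phosphorylation and IL-1β transcription. Phosphorylation often peaks within an hour, so it may be declining at harvest, whereas the transcript should be abundant at 2–4 hours. Its detection requires neither cytokine processing nor secretion.

THP-1 cells should therefore show clearly increased IL-1β mRNA and increased, possibly modest, phospho-p38, with total p38 unchanged. FlaC-treated HD-11 cells should remain near mock in both assays.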